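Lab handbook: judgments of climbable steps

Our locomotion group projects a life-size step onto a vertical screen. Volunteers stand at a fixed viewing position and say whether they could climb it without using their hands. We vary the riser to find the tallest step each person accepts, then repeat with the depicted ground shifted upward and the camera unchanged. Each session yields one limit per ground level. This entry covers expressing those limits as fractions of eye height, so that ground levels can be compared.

Most people first divide by camera height minus the ground shift. However, volunteers may place their eye level far from the vanishing point, and that level can climb with the ground. Subtraction then overstates the eye height they lost.

1. After the climbing judgments, redisplay every scene with one fixed riser. Preserve posture and viewing position so that the measurement applies to those judgments.
2. Have volunteers move a thin horizontal line to their apparent eye level. Do this for every person and ground level, because no standard correction exists.
3. Average six to ten settings, shuffling scenes and alternating top and bottom starts to balance order effects. Add a blank screen to reveal unrelated biases.
4. Calculate subjective eye height as H = hD/d. Here h is the screen distance from that scene's step base to the mean setting, D is simulated step distance, and d is screen distance.
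5. Report each limit divided by H beside the geometric fraction. Scaling to H is unproven, so check both for constancy using within-person confidence intervals.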